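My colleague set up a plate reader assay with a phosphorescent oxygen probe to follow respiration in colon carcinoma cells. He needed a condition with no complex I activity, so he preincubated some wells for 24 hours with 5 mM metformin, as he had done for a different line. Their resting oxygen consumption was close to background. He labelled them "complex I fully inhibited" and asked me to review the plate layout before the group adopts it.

The label is premature. Resting cells use only part of their respiratory capacity, and metformin can flatten basal respiration while leaving activity that an uncoupler exposes. Eliminating that activity may take five or more times as much drug. Experience with another line cannot fix the dose either.

He should run a 24-hour dose series extending to about 50 mM. At each dose, he needs wells with oligomycin plus separately titrated FCCP, and background wells with rotenone plus antimycin A. After converting the probe signals to rates, he should calculate:

Residual capacity = (treated FCCP rate − treated background) / (vehicle FCCP rate − vehicle background).

The lowest concentration giving nearly zero is his candidate. He should then expose parental cells and isogenic complex I knockouts to it for 72 hours with pyruvate and uridine. Knockouts lack the target, so any growth inhibition in them comes from something else.

Metformin can fail this test even before blockade is complete. If it does, I recommend titrating EVP 4593 around 100–200 nM, a provisional range that needs the same checks.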